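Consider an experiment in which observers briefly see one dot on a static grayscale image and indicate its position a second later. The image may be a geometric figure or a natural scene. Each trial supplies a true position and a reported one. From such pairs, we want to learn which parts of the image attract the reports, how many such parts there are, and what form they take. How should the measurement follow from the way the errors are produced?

Write a report as y = x + b(x) + e, where x is the true position, b(x) is the shared bias and e is noise. The usual analysis models b as a pull toward K prototypes. Because K is an input, the fit cannot reveal additional regions, wherever its points end up.

To avoid choosing K, let T(y|x) be the probability density of reporting y after seeing x. If each report becomes another observer's stimulus, the distribution of positions evolves as

p_next(y) = ∫ T(y|x) p(x) dx.

The shared bias acts again at every step. When p stops changing, its dense regions show where memory carries the dots, with no count assumed. This procedure is serial reproduction. On simple shapes it yields graded clusters toward edges and vertices, more numerous than the classic prototypes. On scenes it yields a pattern that even 20 prototypes match poorly.

To sample this distribution, draw about 500 uniformly random starting positions. Keep T consistent by always presenting the dot and image for one second, pausing for one second, and shifting the image randomly for the response. Relay each response to an observer new to that chain for about 20 iterations, roughly 10,000 responses altogether, and verify that the distribution is stable.

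From the N final positions x_i, calculate

f(x) = [1 / (2πNh²)] Σ exp(−|x − x_i|² / (2h²)),

with h equal to 0.025 of image size for shapes or 0.04 for scenes. Read each region's position, strength and elongation from f. Corner or edge detection cannot replace this step, as illusory corners gather clusters too.

The number of peaks in f depends on h and N, so it does not establish a true number of attractors. T itself depends on viewing: exposures of 200 to 300 milliseconds simplify the map, and noise or low contrast alters it. We therefore report f itself, and state h and the viewing conditions whenever we count its peaks.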